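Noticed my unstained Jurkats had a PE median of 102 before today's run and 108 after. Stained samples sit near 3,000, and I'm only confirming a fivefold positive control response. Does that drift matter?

No, that drift doesn't matter. A shift from 102 to 108 is ordinary variation for unstained cells, and those 6 units are only 0.2% of a stained signal near 3,000, far too little to affect a fivefold response. Go ahead with your usual analysis.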